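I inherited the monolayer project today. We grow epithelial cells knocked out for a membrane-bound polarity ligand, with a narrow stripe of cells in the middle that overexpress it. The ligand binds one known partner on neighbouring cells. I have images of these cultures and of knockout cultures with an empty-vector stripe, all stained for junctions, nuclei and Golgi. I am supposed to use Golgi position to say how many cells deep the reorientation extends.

The usual analysis would compare the two sets and report the last tier of cells that differs, but that credits every difference to signalling. An overexpressing stripe might also crowd or pull on the sheet. I need to see what shifts when the ligand has nothing to bind.

First, I will make cultures lacking the binding partner throughout, with a stripe expressing the identical construct. They need their own empty-vector cultures, because the two knockouts may orient differently to begin with. That makes four conditions, all from one parental line and plated at equal density. If time is tight, I will drop the wild-type positive control before either of these.

Next, I will count tiers from the stripe using the junction stain, watching for gaps and setting aside cells that lie between two patches of source cells.

Then I will score coded images. For each tier in each culture, polarity is (cells facing the stripe − cells facing away)/(all cells, including those facing sideways). Five independent cultures per condition will get me started, and their scatter will tell me how many more a faint effect needs.

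For each tier, I will calculate (ligand knockout with construct − its empty-vector baseline) − (partner knockout with construct − its empty-vector baseline), with a confidence interval across cultures. My answer is the farthest tier where that remainder is convincingly positive, as long as the tiers before it respond too.

Finally, I will confirm that partner-knockout cells touching the stripe do not clearly turn toward it. If they do, my control may still signal. I will also see whether outer cells turn mainly where their inner neighbours have turned, as relay would predict.

I don't yet know whether this line shows nonspecific shifts, and the new cultures will test that. My write-up must say that I assumed such shifts are similar in both knockouts and could have missed weak relay.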